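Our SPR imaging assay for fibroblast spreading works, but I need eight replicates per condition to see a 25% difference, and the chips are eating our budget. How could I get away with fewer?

Put control and treated cells on the same chip and compare them within it. Needing eight replicates for a 25% difference implies a coefficient of variation of about 16 or 17%, and much of that probably comes from differences between chips, coatings and cell preparations, which pairing largely cancels.

Use a removable silicone gasket to make four to eight wells within the imaged area, and swap the treatment positions between runs. If the standard deviation of the paired differences falls to about 10% of the control value, four chips in total should give you over 80% power at the usual 5% significance level. Run them with separate cell preparations, since wells and cells on one chip aren't independent biological replicates.

Your existing controls will show where else to gain:

- If chips run on the same day disagree, calibrate each with a refractive index step, subtract a cell-free reference, and coat them together from one batch.
- If the signal tracks cell number, divide by the attached cell count, or measure area per cell if your resolution allows. Mix the suspension before every seeding.
- If days differ most, fix the passage range, harvest confluence, trypsin exposure and recovery time, and equilibrate the medium's temperature.
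- If endpoints are noisier than the curves look, try a fitted spreading rate or half-time. Choose the measure on old data and fix it before the next experiment.

Reuse is the other big saving, especially if your field is too small to divide. For plain gold with adsorbed protein, try trypsin, then 1% SDS, thorough water and ethanol rinses, and brief UV-ozone followed by ethanol before recoating. Retire chips when the resonance broadens or control spreading changes. This treatment destroys thiol and dextran layers.

If neither approach suits your chips, screen conditions by ordinary microscopy in coated multiwell plates and save SPR for the few that matter.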